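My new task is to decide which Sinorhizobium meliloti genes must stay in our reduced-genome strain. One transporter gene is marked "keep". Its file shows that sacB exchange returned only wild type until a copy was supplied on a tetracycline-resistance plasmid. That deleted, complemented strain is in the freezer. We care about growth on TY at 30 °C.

I can't justify "keep" yet, since a viable mutant might have lost out during outgrowth or sucrose selection. I'll confirm the frozen strain's deletion, then try displacing its plasmid with an empty gentamicin-resistance plasmid sharing the replicon, alongside a matched gene-carrying control. I'll select only gentamicin on TY, wait for slow colonies, restreak, screen for tetracycline sensitivity and verify gene loss by PCR and Southern blot. Similar replacement frequencies would show dispensability and give me the null. Replacement by the control alone would support keeping the gene. If both fail, I need depletion.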